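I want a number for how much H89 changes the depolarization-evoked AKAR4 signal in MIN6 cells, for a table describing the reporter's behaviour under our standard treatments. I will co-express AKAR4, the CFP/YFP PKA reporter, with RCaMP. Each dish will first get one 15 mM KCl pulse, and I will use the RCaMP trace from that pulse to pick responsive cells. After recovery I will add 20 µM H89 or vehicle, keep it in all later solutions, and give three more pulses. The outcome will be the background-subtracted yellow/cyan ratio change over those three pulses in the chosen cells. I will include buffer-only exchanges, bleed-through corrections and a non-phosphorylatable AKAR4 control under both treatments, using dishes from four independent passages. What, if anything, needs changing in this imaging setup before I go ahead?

The cells are chosen from a pulse given before H89 or vehicle, so the drug cannot influence which ones qualify. Picking good responders could make later responses look smaller through regression to the mean, but the selection pulse is excluded from the outcome and the vehicle dishes are chosen the same way. Those dishes also account for rundown over repeated pulses.

In MIN6 cells, KCl reaches PKA indirectly, through calcium entry and calcium-sensitive cAMP production and breakdown. H89 at 20 µM could affect other kinases or the channels along that route, so a smaller AKAR4 response might partly reflect a smaller calcium rise. That would matter if I were claiming to measure the fraction of the signal due to PKA. My table only reports what this treatment does to the signal, and any upstream effect belongs in that number. RCaMP will show me a large change in calcium anyway.

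H89 may also lower the resting ratio as phosphatases act on the reporter. Since my outcome is the change evoked by the pulses, that shift should not be mistaken for the response itself. The inhibition is reversible, but keeping H89 in every later solution prevents washout.

Optically, depolarization could alter cell pH and hence YFP brightness, while RCaMP or the compound could contribute light to the ratio channels. Background subtraction and bleed-through correction address the added light. The non-phosphorylatable reporter under both treatments should expose any remaining changes unrelated to phosphorylation, and the buffer exchanges cover movement and flow artefacts. Four passages will give me a reasonable view of how much the effect varies between cultures.

I expect H89 to reduce the response, though I cannot predict by how much. I am fairly sure this design measures the number the table needs, so I will go ahead without changes.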